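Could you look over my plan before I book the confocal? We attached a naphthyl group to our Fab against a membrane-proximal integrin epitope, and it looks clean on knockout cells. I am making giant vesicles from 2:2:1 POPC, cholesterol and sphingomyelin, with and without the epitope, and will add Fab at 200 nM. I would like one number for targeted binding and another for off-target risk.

Both numbers could come out too high. Aromatic conjugates can stick directly to cholesterol-rich vesicles while ignoring knockout cells, whose glycocalyx probably keeps them off the lipid. Give your vesicles an equivalent covering with DSPE-PEG2000. First leave out the epitope and scan 0–5 mol% at your 200 nM dose. Settle on the first level where the naphthyl Fab reads as low as its unmodified parent. About 3 mol% is likely, though the evidence is too narrow to skip the scan. Then run your comparison at that composition.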